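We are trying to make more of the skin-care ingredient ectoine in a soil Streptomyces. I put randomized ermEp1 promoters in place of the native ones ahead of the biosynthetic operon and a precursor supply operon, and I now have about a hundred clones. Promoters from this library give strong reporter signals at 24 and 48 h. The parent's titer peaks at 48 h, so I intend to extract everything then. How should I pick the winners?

Promoter activity measured from 24 h onward says little about early growth. Nominally constitutive replacements can start production later than native promoters and sustain it for days longer, so a 48 h screen could discard your best clones.

Screen at about 90 h instead. Then grow the parent and the leading clones in triplicate, measuring ectoine and dry biomass every 12 h for at least 96 h, with extra samples between 12 and 30 h. Continue until each titer plateaus, and rank strains at their own best harvest times. Report onset as the interval between the last negative and first positive samples. A delay of half a day is plausible, but the evidence comes from a different cluster, so rely on your curves.

Run native and synthetic promoter reporters on that schedule in your production host and medium. Calculate specific activity as (sample activity − promoterless activity) / dry biomass, and confirm expression by measuring RNA from both operons.

Choose on ectoine titer, with single replacements as controls. One strong promoter paired with a moderate one may beat two strong ones.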